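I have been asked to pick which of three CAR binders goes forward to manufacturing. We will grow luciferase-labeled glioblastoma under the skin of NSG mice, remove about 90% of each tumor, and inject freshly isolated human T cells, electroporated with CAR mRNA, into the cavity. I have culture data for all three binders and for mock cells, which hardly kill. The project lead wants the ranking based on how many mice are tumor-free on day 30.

Unexpanded human T cells are going straight onto a tiny remnant of xenograft. In that setting, cells with no CAR can clear roughly 80–100% of tumors, however inert they look in culture. Alloreactivity or the high local effector-to-target ratio may be responsible. A day-30 ranking could therefore send a binder to manufacturing by chance.

More mice will hardly help. For 80% power at two-sided 5% significance, comparing remission rates p₁ and p₂ takes 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per arm, or about 140 for 95% against 85%.

Timing should help, because transient CAR cells act around days 2–8, and background regression starts around day 8. My plan follows from that.

1. I will make the change in log bioluminescence through day 8 the primary endpoint, imaging after surgery and every two days. I will rank binders by their advantage over same-donor mock cells and keep remission secondary.
2. I will propose about five days of expansion, which tends to reduce background remission and graft-versus-host disease.
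3. I will set a postoperative imaging cutoff, since leaving a quarter of the tumor instead of a tenth can abolish remissions.
4. I will include saline and irrelevant-CAR arms. A binder must separate early from both T cell controls, because beating saline does not establish CAR activity.
5. I will pilot each donor for CAR duration, onset of mock regression, and σ, the standard deviation of the log change. The background estimate rests on few mice and donors in one model, and the window needs verifying for anything except two doses of expanded cells.
6. I will then fix the window and allow 16(σ/Δ)² + 1 mice per arm, where Δ is the smallest difference that would alter our choice. If Δ equals σ, that means 17.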